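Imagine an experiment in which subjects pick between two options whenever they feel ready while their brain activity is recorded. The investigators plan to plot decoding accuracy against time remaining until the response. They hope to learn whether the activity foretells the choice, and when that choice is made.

Would an early rise demonstrate forecasting?

No. Response alignment produces one even in a slowly relaxing random walk whose next outcome is unpredictable. Its contribution to real brain signals is an unresolved question.

What should the investigators test instead?

They should decode the next choice from regularly timed windows containing only past data, using held-out blocks. Neither sampling nor scoring may depend on time until the response.

What should they conclude?

If that decoder outperforms a no-signal baseline, they should claim prediction. If only the aligned one works, they should report classification without calling its onset the decision time.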